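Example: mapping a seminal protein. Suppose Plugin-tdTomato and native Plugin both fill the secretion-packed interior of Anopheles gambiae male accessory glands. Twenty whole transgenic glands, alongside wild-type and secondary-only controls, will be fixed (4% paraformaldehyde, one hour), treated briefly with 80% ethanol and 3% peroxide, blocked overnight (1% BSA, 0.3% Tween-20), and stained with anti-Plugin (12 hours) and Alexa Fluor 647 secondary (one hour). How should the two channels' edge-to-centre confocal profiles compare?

The telling detail is that the glands are stained whole. The tdTomato is already in place when the tissue is fixed, whereas two successive antibodies, each about 150 kDa, must cross the muscle sheath and epithelium and then diffuse through densely packed, cross-linked secretion.

Is this protocol enough to get them to the centre? Probably not. Brief ethanol and Tween-20 help open membranes but do little to loosen a fixed protein mass tens of micrometres deep or more. Abundant Plugin also captures the primary antibody as it enters, slowing its advance, and the secondary has only an hour to follow. Optical attenuation will dim both channels with depth, but tends to affect far-red light less, so it would not explain a selective loss of Alexa Fluor 647.

The profiles should therefore differ. The tdTomato signal should extend across the interior, while the antibody signal should peak near the edge and fall towards background in the centre. The exact depth of staining cannot be predicted. Wild-type glands should show a similar rim, and secondary-only controls should be dark, so neither reveals the access problem. Twenty glands would simply reproduce it.

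A dark centre would not mean that native Plugin is peripheral or that the fusion is mislocalized. To compare their true distributions, stain cryosections, which expose the interior directly. There, the two profiles should broadly agree.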